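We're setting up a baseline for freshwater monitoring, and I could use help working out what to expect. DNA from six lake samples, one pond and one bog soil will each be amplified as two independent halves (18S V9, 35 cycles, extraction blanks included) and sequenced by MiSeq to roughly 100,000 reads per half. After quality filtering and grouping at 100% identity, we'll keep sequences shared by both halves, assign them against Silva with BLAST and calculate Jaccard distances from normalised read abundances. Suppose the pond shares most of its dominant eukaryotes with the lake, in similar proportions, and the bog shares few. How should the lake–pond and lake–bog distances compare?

I want to check first whether keeping only sequences found in both halves could rearrange the samples. That filter mainly removes PCR errors, sequencing errors and rare templates sampled by chance. It could cost the bog more if its community has a long rare tail or its extract amplifies poorly. To change the ranking, though, it would have to remove the dominant sequences shared by lake and pond. At roughly 100,000 reads per half, a sequence making up 1% should appear about a thousand times in each. Even with uneven amplification over 35 cycles, losing many such sequences is unlikely.

I also wonder about the form of Jaccard being used. Calculated from normalised abundances, it is one minus the sum of the smaller abundances divided by the sum of the larger ones, taken across sequences, so dominant organisms carry most of the weight. If the software converts the table to presence and absence, rare sequences count equally and both distances could be high, so I would confirm that setting. Grouping at 100% identity can split a taxon into variants, but the same organisms should generally give the same main sequences across the short V9 region.

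I therefore expect the lake–pond distances to be clearly smaller than the lake–bog distances. As a rough illustration, a 70% overlap in relative abundance gives a distance of about 0.46, whereas a 5% overlap gives about 0.97. The pond should sit near the lake samples, without necessarily being close to zero, and the bog should stand well apart. The distances among your six lake samples will show whether the pond falls within ordinary lake variation.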